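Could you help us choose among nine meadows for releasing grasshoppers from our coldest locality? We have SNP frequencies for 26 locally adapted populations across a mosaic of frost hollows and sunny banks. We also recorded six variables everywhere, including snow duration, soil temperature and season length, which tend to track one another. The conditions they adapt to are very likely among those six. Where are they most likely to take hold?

Most people would fit all six variables together, but 26 populations cannot reliably separate correlated effects, and the noise can scramble rankings. Instead, standardize the variables and fit one latent factor mixed model per variable. The resulting double-counting often costs less than that noise.

Stack the six effect vectors as columns of B. For each meadow's scaled difference d from the source, compute the geometric offset dᵀBᵀBd/L over all L SNPs, keeping the cross terms. Prefer low values. Field validation is lacking, so check whether your favorites survive omitting each population.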